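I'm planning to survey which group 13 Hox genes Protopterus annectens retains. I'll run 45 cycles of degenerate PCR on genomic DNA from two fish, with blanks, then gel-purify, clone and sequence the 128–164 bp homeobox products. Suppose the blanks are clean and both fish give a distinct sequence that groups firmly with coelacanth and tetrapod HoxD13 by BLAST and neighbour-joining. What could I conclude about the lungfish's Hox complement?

Let's imagine that we announce HoxD13 in this lungfish and later turn out to be wrong, despite clean blanks and agreement between fish. Which step could have let us down?

One candidate is a pseudogene. We see only part of the homeobox, so a disabling mutation in exon 1 would be invisible, and both fish would share it. But a dead gene also accumulates substitutions and indels in its homeobox. To fool us, it must have died recently enough to keep an open reading frame and the conserved homeodomain residues. Lungfish have been a separate lineage for roughly 400 million years, so an ancient loss should leave an obvious wreck or nothing amplifiable. A recent loss is possible, but it requires a gene important in appendage and posterior development to survive almost all that time and then fail. If our fragment translates cleanly, that is a small risk.

Next, 45 cycles could amplify foreign DNA that entered during extraction, which a PCR blank would miss. That would give us a sequence essentially identical to human, mouse or something else handled in the lab. A distinct sequence recovered from both fish argues strongly against it.

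Could we have named the wrong paralogue? Short homeoboxes can be hard to place, but the group 13 paralogues are relatively divergent from one another, and we have stipulated a firm grouping. We would need several convergent changes to produce that by accident, which is unlikely.

So we can reasonably conclude that Protopterus annectens retains HoxD13, very probably as an intact gene, and that any absence in related lineages reflects loss elsewhere in the tree. Full coding sequence and a transcript would be needed to demonstrate that it is intact and expressed. We cannot infer loss of any group 13 gene we fail to recover, because degenerate primers can miss genes that are present.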